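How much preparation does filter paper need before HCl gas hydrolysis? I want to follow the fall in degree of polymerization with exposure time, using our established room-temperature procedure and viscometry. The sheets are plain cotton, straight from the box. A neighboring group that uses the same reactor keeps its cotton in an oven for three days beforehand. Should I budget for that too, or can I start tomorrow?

You can start tomorrow. A three-day oven step matters when cotton has been mixed with urea and phosphate and will enter HCl gas unwashed. If that cure is shortened, the material blackens almost instantly and irreversibly at room temperature. Curing for 72 hours at 105 °C avoids this.

Your sheets are plain cotton straight from the box. They have had no urea/phosphate treatment, so there is no cure to finish. Follow the ordinary procedure:

1. Let the paper equilibrate with room air. Its adsorbed water takes up the HCl and is needed for hydrolysis, so the sheets should go in air-dry.
2. Determine the moisture content on a separate piece, so that you can express sample masses on a dry basis.
3. Cut and weigh a portion for each exposure time. Keep one unexposed portion to give the starting degree of polymerization.
4. Load the reactor and carry out its normal leak check, with the extraction and scrubber working. HCl gas is corrosive and dangerous to inhale, so follow the local operating rules.
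5. Admit the gas at room temperature and at the pressure your procedure specifies. Keep the loading and pressure consistent, and vary only the exposure time.
6. At the end of each exposure, purge the remaining gas through the scrubber before opening the vessel.
7. Promptly wash the paper with water until the acid is removed, since retained acid would continue the hydrolysis. Collect the fragments carefully, because hydrolyzed paper is fragile.
8. Dry all the washed samples in the same way. Dissolve weighed amounts in your viscometry solvent, usually cupriethylenediamine, and determine their intrinsic viscosities.
9. Convert these to degrees of polymerization with the same relation throughout, and plot them against time. Expect a steep fall followed by leveling off.

Set the paper out today and run your first exposure in the morning.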